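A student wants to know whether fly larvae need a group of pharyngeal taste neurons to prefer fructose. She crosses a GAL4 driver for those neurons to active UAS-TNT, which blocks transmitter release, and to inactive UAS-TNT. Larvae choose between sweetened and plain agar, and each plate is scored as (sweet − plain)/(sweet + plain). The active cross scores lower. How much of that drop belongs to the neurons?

Write each mean score as the sum of its causes. Let B be the baseline with inactive TNT alone, D the driver's own effect, L the active strain's own effect, and N the effect of silencing.

Inactive alone = B

Active alone = B + L

Driver with inactive = B + D

Driver with active = B + D + L + N

Her comparison therefore measures L + N. In larval odor attraction, L can apparently be negative even after backcrossing and at doses that saturate wild-type responses. That evidence is narrow, so for taste she must measure L by crossing both TNT lines to the background strain. Subtraction then gives:

N = (driver with active − driver with inactive) − (active alone − inactive alone).

A large L leaves little preference to lose, so she should first pilot the three controls and fix the lowest fructose concentration at which all respond strongly and similarly. She then runs all four genotypes together and estimates N, with its confidence interval, as the interaction in a two-way ANOVA. To claim a requirement at that concentration, she needs silenced larvae to fall below both driver with inactive and active alone in post-hoc tests.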